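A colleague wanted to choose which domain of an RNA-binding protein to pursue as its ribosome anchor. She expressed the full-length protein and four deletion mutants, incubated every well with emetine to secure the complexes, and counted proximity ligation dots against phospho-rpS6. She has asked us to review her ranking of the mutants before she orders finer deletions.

Ranking mutants after an irreversible block assumes that stalled ribosomes keep their partners, but emetine can reduce a translation-dependent signal and obscure differences between constructs. Before ordering, repeat with vehicle and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C. Trust the treated ranking only if background-subtracted counts roughly match vehicle and eIF2α phosphorylation, which marks initiation arrest, stays at baseline. Otherwise, rank the vehicle samples. Stronger, longer cycloheximide can also cost signal. Evidence across proteins is thin, so check each construct.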